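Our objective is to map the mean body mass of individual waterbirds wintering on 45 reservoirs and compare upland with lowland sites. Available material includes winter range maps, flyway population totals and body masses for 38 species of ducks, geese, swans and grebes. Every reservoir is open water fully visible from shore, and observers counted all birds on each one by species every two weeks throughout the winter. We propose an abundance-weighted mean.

We will weight each species by its average count at that reservoir, calculating Σnt/Σn, where n is the count and t is log mass. Equal species weights are the safer starting point when local abundance must be guessed from total population divided by range area, because such guesses often add more error than they remove. Here abundance was measured directly at every site being mapped, so that concern does not apply. The weighted analysis proceeds as proposed, and the range maps and flyway totals are not needed.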